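Why does a dependable setting fail on a new subject? Consider drugs that block mitochondrial complex I. A dose that shuts down respiration in human cancer cells can fall far short in mouse melanoma cells, possibly because the binding site differs. The answer is to titrate again in the new cells.

Or consider CT scanners that distinguish materials using two X-ray energies. Their body-size correction, designed around iodine, overshoots for calcium, and a cleaner image does nothing to repair it. In both cases, a fact about the original subject has been built into the method.

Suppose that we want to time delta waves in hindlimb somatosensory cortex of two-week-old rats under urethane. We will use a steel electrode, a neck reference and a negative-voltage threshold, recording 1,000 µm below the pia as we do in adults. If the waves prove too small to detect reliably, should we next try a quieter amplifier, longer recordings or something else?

Those upgrades leave untouched a choice imported from different subjects, and such a choice predicts success only where the relevant properties carry over. The depth is our borrowed dose, and the quieter amplifier is our cleaner CT image. An electrode well placed for adults can lie close to the pups' electrical minimum, tempting us to conclude that they scarcely produce delta.

So move the electrode, and move it deeper. That is a particular fact about this cortex, whose layers reach roughly adult thickness before its middle-layer synaptic currents mature. Adult waves reverse near 400 µm and peak in layer V. At days 14–16 they reverse gradually around 750–900 µm and are most negative in layer VI. Try 1,500–1,600 µm, without scaling for the smaller brain, and confirm the site with a full-depth probe in several pups. Set the threshold from those recordings, since even well-placed juvenile signals are much weaker.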